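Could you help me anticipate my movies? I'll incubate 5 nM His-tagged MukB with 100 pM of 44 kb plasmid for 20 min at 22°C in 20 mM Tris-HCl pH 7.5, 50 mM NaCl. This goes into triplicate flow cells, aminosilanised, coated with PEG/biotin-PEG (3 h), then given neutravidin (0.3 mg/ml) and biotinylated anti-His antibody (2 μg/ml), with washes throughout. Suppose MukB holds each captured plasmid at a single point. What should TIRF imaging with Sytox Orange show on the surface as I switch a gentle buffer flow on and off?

The first thing to check is whether free MukB crowds out the complexes, since it is in 50-fold excess over plasmid. In a channel roughly 100 μm deep, you supply about 300 MukB molecules and six plasmids per μm² of floor, against perhaps hundreds of antibody sites. Free protein arrives faster, but a good movie needs only about 0.01 plasmids per μm², so even substantial competition should leave enough.

DNA could also stick directly to the surface and mimic capture. However, PEG shields the aminosilane, and neither neutravidin nor the antibody should bind DNA appreciably at pH 7.5 in 50 mM NaCl. Sticking would have to give tens of molecules per field to mislead you, whereas a few at coating defects is more likely. A channel without MukB would measure this.

For scale, 44 kb has a contour length of about 15 μm. A circle held at one point doubles back, so its maximum reach is about 7.5 μm, slightly more with intercalated dye.

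With flow off, you should see fuzzy spots roughly 1–2 μm across, jiggling around fixed anchors. With flow on, each should extend downstream into a streak a few micrometres long, with its upstream end stationary and its two arms usually unresolved. Supercoiled plasmids will look shorter and brighter than nicked ones. When flow stops, they should recoil around the same anchors within roughly a second, and do so repeatedly, apart from occasional detachment or photodamage.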